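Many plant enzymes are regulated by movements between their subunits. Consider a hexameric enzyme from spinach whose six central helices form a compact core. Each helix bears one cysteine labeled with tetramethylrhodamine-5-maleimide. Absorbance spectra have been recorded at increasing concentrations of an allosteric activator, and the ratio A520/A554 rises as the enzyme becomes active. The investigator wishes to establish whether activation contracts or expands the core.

The ratio alone cannot decide this. Absorbance near 520 nm reports stacked rhodamine pairs, whose formation requires both proximity and freedom to align. A compact core may deny short-tethered dyes that freedom, so expansion can increase stacking. This interpretation rests on limited evidence, and the band is best treated as an empirical marker, calibrated with known active and inactive forms.

Separation is assessed by homo-FRET, the transfer of excitation between identical dyes, which lowers fluorescence anisotropy. Enzyme is prepared with about 0.05 and 0.5 dye per subunit, giving mostly one and mostly several dyes per labeled hexamer. Both preparations are titrated with activator. Using vertical (V) and horizontal (H) polarizers, with excitation listed first, anisotropy is r = (IVV − G·IVH)/(IVV + 2G·IVH), where G = IHV/IHH.

A rise confined to the heavily labeled enzyme indicates expansion, and a fall indicates contraction. Either conclusion requires a constant mean lifetime across labeling levels and activator concentrations, since shorter lifetimes also raise anisotropy. Absolute distances require further modeling of dimers and mixed labeling.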